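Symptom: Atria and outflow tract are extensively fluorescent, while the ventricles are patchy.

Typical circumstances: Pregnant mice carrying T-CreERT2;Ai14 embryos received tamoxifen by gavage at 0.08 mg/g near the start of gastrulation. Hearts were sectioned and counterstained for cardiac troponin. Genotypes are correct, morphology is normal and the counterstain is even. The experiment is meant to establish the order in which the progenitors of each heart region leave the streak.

Give successive litters progressively later doses, and look for the region that loses label first. Its progenitors left first, because cells that have already lost Cre cannot respond to the drug.

A single early dose cannot reveal this order. Activity begins within two hours and persists for at least 24, spanning both cohorts. T also strengthens over that period, so expect later mesoderm to label about three times as completely. Moving the dose back to E5 makes labelling sparse and is not known to spare later cells. Selectivity from a smaller dose is equally unproven.

1. Restrict mating to two hours and call that E0. Stage parallel litters by morphology, since embryos of equal age still vary.
2. Stain embryos of the relevant stages together for the oestrogen receptor domain, image them identically and quantify nuclear intensity. A rise predicts a bias towards later cells. This link is correlative, and steady or falling drivers may behave differently.
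3. Establish onset using nuclear Cre and PCR for the recombined allele. Dose before T comes on to obtain a lower bound on persistence.
4. Run the series. Include E7 plus 7 hours, which should largely spare ventricles, and a dose four hours later, when atrial and outflow coverage should also fall. These timings rest on limited evidence at one dose, so confirm them in your colony.
5. At E12.5, calculate coverage as labelled myocardial area divided by total myocardial area for each region, and compare within hearts. The early heart tube is too young to show atrial exclusion.
6. To mark ventricular progenitors directly, induce Foxa2-CreERT2 at E6 plus 21 hours, which spares atria. Expect about a tenth of the ventricular myocardium to label, some blank hearts, and signal in outflow tract, endoderm and axial mesoderm. Low coverage may reflect inefficient recombination and does not establish a small contribution.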